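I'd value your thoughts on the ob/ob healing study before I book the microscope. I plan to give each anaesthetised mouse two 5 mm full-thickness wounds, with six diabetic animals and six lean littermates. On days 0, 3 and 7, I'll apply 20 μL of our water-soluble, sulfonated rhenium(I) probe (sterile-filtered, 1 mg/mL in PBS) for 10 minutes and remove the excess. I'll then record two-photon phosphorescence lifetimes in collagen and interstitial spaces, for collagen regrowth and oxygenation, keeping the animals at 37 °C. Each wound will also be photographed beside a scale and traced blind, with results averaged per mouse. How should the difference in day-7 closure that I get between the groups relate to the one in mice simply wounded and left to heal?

I'd expect about the same difference as in mice left to heal, with the ob/ob wounds clearly more open at day 7 than those of their lean littermates.

The thing I'd pause over is whether the rhenium complex could itself slow repair, by harming cells or disturbing new collagen. How much exposure is there, though? Each application contains 20 μg, sits for ten minutes and is then largely removed. Only the day 0 and day 3 applications have time to affect closure, since the last coincides with your endpoint. The rhenium complexes that are notably cytotoxic tend to be lipophilic ones that accumulate inside cells, while a water-soluble, sulfonated complex should cross membranes poorly. Some will stay on collagen, but the wound keeps making fresh matrix for days between applications, and much of early closure in mice comes from contraction. Any photochemical damage from two-photon excitation should be confined to the scanned planes, a tiny part of a 5 mm wound.

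Both groups also get the same treatment. To change the comparison appreciably, those two brief exposures would have to hold back one genotype much more than the other, on a scale that rivals the large healing defect of ob/ob mice. I see no good reason to expect that.

Blind tracing and averaging the two wounds per mouse give you a sound comparison of six against six, so go ahead and book the microscope.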